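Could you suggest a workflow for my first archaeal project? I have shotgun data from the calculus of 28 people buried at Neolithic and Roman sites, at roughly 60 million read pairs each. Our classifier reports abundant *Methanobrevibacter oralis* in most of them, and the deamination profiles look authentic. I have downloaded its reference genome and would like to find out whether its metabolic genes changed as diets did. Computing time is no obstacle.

Begin by finding out how many species sit under that label. Reads from an organism missing from the database go to its nearest relative, authentic damage and all. Calculus has a known example in *Candidatus* Tannerella abscondita, which maps to *T. forsythia*, lacks prtH and forsylisin, and so passes for an early form that had yet to gain virulence. How often other genera are affected is unknown, but you can test yours as follows.

First, assemble each person's reads de novo and bin the contigs. Accept genomes with completeness of 50% or more and contamination below 10%, favoring those that meet 90% and 5%.

Second, collect *Methanobrevibacter* genomes broadly, including isolates and unnamed ancient and modern bins. Cluster them with yours at 95% average nucleotide identity using dRep. Check that the clusters are clades in trees built from species-derived markers and from universal markers suitable for archaea. Be skeptical of lone, low-quality genomes. Clusters at 93–95% that intermingle in the trees may belong together.

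Third, select your references, one from every cluster, and let them compete for reads. Note individuals with mixtures, keep SNP alignments separate by species, and regard any assignment without an assembly as tentative.

Fourth, run a single annotation pipeline, construct a pangenome, and compare Neolithic with Roman gene frequencies within each species. A dietary signal seen only in pooled data reflects which species you sampled. If a seemingly acquired gene also occurs in relatives from other animals, loss becomes the better explanation.

Finally, line up completeness and contamination with the tree tips to see whether quality drives the grouping. Reexamine the identity of samples with unusually many SNPs or shared gaps, without classifying them by gaps alone. Map reads to every supposedly absent gene, particularly repetitive ones, and stay cautious about AT-rich genes, which ancient data can miss under both approaches.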